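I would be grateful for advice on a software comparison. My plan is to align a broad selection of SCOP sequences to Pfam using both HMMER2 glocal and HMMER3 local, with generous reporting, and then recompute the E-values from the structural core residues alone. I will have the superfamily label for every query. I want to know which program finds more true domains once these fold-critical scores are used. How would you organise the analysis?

Organise it around a common error target, and let the two cutoffs differ. The same fold-critical E-value is a looser test for HMMER3, whose wrong hits come out looking more significant. Expect to set its cutoff about 100 to 1,000 times lower to let through the same proportion of reported wrong hits. Alignment mode and score statistics may be responsible, or the programs may report different pools of hits, but the procedure is the same either way.

First, state the target before you look at recovery. It can be a proportion of wrong hits passing or a number of wrong hits per query. These are different standards, because HMMER2 reports roughly threefold more wrong hits. In absolute numbers it passes more at 0.1, while HMMER3 passes more at 1e-6. For your question I would use the number per query, which is what a user has to live with.

Second, draw a few hundred of your labelled sequences. Search them with both programs and rescore, keeping every setting as it will be in the main run.

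Third, build a lookup from each superfamily to all of its domain models. A hit is wrong when its model is absent from the query's entry.

Fourth, go through the best-scoring wrong hits by hand. Some may be unrecognised relatives, and leaving them among the errors would make you penalise a program for finding real homology.

Fifth, sweep the cutoff from 0.1 to well below 1e-6. For each program, record at every step the proportion of wrong hits surviving, the wrong hits per query and the right hits discarded.

Finally, freeze for each program the most generous cutoff that satisfies your target. Apply those two values to the remaining sequences, and judge the programs by how many true domains each retains.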